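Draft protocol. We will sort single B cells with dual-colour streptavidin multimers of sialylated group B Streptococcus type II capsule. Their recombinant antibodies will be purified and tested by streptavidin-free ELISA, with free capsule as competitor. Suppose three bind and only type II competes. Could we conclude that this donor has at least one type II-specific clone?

Comments. Anti-streptavidin antibodies cannot explain this, since the ELISA contains no streptavidin.

Sorting on one marker can gather unintended populations, much as stool searches for a bile acid pathway probably collect other bacteria's similar genes. These probes apparently catch extra B cells through Siglec receptors, which is why counting requires anti-Siglec-9 blocking and exact colour pairs. But that error needs probe binding to be the final evidence. Here purified antibodies decide, so bystanders may occupy wells but cannot create a specific antibody. The conclusion holds.

1. Stain and sort as drafted.
2. Express each cell's paired chains and run the ELISA.
3. Report the confirmed antibodies as evidence that the donor has type II-specific B cells.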